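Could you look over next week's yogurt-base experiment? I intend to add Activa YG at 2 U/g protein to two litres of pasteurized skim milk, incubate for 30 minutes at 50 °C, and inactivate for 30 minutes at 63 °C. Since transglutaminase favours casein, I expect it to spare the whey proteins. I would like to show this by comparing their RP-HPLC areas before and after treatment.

Those areas could mislead you. Under your conditions, the preparation lowers whey monomer levels, yet the HPLC peaks can stay level or increase.

Split the milk before dosing, leave one part without enzyme, and put both through the same two heating steps. Load equal amounts side by side for non-reducing SDS-PAGE, using a 4–20% gradient and milk protein standards. Then compare the β-lactoglobulin and α-lactalbumin bands. If they are weaker in the treated base, write that whey monomers were lost, even if your chromatograms look reassuring.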